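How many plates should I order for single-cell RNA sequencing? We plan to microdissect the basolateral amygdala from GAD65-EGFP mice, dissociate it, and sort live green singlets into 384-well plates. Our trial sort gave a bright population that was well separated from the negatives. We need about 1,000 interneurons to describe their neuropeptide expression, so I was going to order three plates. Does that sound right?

Start with at least four, and add more for control wells and failed libraries. Although this reporter favors interneurons in cortex and hippocampus, about a third of the cells it labels in your nucleus appear to be glutamatergic principal neurons. They make EGFP themselves, so a cleaner sort will not get rid of them.

Support for that proportion is limited, so check it before ordering. Stain sections from several mice for CaMKII and interneuron markers, and calculate p as CaMKII-positive green cells divided by green cells scored. You need at least 1,000/(1 − p) usable cells, which is 1,500 if p is one third.

After sequencing, let the transcripts decide each cell's class. Slc17a7 identifies excitatory cells, while Gad1, Gad2 and Slc32a1 identify inhibitory ones. Describe neuropeptides in the confirmed inhibitory group, and report the excitatory group as labeled cells without writing it off as carryover.

Finally, compare your excitatory share with the histology. Dissociation and gating will move it, but a value near zero should make you look for misclassification or selective sampling.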